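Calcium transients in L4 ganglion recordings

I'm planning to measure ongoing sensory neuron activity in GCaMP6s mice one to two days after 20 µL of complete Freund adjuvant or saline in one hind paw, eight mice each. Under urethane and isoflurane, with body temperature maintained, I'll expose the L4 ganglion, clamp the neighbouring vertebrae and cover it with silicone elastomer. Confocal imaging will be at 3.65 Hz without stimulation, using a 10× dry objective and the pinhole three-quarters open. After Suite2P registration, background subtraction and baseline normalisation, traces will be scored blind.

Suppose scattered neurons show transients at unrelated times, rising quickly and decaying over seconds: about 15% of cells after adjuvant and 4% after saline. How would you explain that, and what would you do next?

A fast rise followed by decay over seconds is what GCaMP6s produces when action potentials admit calcium. Could movement of the ganglion imitate this? Breathing, pulse or slippage would affect neighbouring cells together, producing rhythmic fluctuations or shared jumps. Your events occur in scattered cells at unrelated times and follow the indicator's kinetics. Clamping and elastomer limit displacement, the wide pinhole makes small focal shifts less important, and registration corrects lateral movement. Both groups also undergo the same preparation, so motion is not a plausible explanation.

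Inflammatory mediators, meanwhile, sensitise afferents supplying the paw and can make them fire without applied stimulation. The 4% after saline is a reasonable background from normally active afferents, injection and surgery.

Next, compare the percentage active per mouse, with eight values per group. To locate the source, apply lidocaine to the paw or sciatic nerve, which should silence activity arising peripherally. Your result is best explained by inflammation increasing the proportion of neurons with ongoing firing roughly fourfold.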